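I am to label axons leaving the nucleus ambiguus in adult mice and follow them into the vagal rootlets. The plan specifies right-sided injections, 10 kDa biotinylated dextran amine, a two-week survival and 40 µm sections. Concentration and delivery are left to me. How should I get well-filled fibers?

I will be placing a label among vital circuits and then waiting, an arrangement in which smooth recovery can conceal harm still to come. AAV in this part of the medulla can cause sudden, unexplained toxicity at two to three weeks, costing animals before tracing is complete. That is why AAV9-CAG reporters are diluted to 1–2 × 10¹² genomes/ml and given as three 50 nl injections.

Whatever its mechanism, though, that problem follows injection of a viral preparation, and my mice will receive none. Dextran is a conventional tracer that expresses nothing. Borrowing the tenfold dilution would only weaken my fill.

I'll make the customary 10% solution, deliver it by iontophoresis through a glass pipette, and give normal postoperative care. At two weeks I'll perfuse and develop the sections with avidin-biotin peroxidase.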